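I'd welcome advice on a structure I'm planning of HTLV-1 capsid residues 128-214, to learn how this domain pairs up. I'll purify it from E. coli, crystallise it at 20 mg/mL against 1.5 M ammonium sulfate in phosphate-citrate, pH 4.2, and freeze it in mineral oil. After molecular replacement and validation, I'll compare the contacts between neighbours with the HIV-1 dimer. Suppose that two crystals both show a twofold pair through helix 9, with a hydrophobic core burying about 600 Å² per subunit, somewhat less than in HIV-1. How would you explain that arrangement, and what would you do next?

If this structure eventually proved misleading despite good validation, the likeliest reason would be that crystallisation had selected the pairing. Your domain is at roughly 2 mM, ammonium sulfate favours hydrophobic contacts, and pH 4.2 partly neutralises carboxylates. Two crystals from that condition would share any bias, and 600 Å² lies in the range where packing contacts and weak biological interfaces overlap.

For the pairing to be accidental, though, the lattice would have had to choose a twofold contact, with a hydrophobic core, on the very helix that mediates dimerisation in HIV-1 and other retroviral capsids. That is a considerable coincidence. A modest interface also suits a capsid protein, whose weak contacts reinforce each other in the assembled shell. The conditions could plausibly adjust the crossing angle or strengthen the association, but they are much less likely to have invented it.

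I also considered whether an HIV-1 search model could have imposed the answer. If you search with a monomer, the diffraction data determine where its neighbours lie, and omit maps will check the interface side chains, so that is a small concern.

I would interpret the pair as the HTLV-1 version of the conserved helix 9 dimer that links neighbouring capsomers. The smaller buried area probably reflects different side chains and helix packing, and it suggests, without establishing, weaker association than in HIV-1. Next, check conservation of the core residues and look for buried carboxylate pairs or bridging sulfates that might depend on your buffer. Then measure association near neutral pH and physiological salt by analytical ultracentrifugation or NMR dilution, reaching high concentrations, since a weak dimer may run as a monomer on size exclusion. Compare well-folded helix 9 mutants in those measurements and in assembly of purified full-length capsid protein. Losing both association and assembly would tie your interface to its function.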